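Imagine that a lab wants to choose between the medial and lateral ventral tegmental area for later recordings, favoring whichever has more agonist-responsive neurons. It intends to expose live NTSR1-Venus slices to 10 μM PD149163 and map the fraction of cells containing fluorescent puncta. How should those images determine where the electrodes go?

Midbrain slices carry puncta before dosing, so a cell's final count is N = B + R, its baseline plus the subsequent change. N can be high when R is zero. Identifying responders therefore requires imaging the same cells beforehand and calculating R = N − B.

Try recovery in 1 μM SR48692, removed at imaging. This antagonist leaves a clear response but does not eliminate B, and its benefit is unproven, so retain it only if it outperforms ordinary recovery in same-animal slices. Record wherever more cells show an R exceeding the changes in agonist-free controls.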